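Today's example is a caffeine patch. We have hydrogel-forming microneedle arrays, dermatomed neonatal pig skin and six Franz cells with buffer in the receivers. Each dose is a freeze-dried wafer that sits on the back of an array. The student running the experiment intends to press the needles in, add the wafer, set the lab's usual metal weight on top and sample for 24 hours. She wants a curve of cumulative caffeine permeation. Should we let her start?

Ask first what holds the drug. When a liquid covers the array, a loose weight that lets fluid through can also let the needles lift out before skin water swells them, and that cell delivers nothing. There you would clamp a rigid open grid over a thin spacer before filling the donor. Her dose, however, is a solid wafer. The weight bears on the array through it, and no liquid needs a path to the backing. So yes, she should start, using the ordinary weight and sampling just as she planned.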